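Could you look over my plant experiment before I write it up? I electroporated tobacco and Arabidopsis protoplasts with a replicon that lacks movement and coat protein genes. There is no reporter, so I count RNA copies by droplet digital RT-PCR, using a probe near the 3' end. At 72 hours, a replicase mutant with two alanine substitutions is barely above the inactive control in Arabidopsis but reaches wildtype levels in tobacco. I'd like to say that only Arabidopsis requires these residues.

First find out which sequence you counted in tobacco. Your probe detects mutant and wildtype equally. A revertant can outgrow a crippled replicon inside a single protoplast, so you could get normal counts at 72 hours even if both plants require those residues.

Collect tobacco RNA at 4, 12, 24, 48 and 72 hours. Digest the template DNA, amplify across the substitutions by RT-PCR, and Sanger sequence the products alongside your input transcript. Include a reaction without reverse transcriptase. Rely on samples with counts well above the inactive control, since leftover inoculum can mask new genomes.

At each changed base, divide the wildtype peak height by the total of the peak heights. Shares below roughly 10 to 20 percent may be invisible. A climbing share means that the substitutions are costly in tobacco too, and that your counts overstate mutant fitness. In that event, repeat from a newly isolated, verified clone to check for wildtype carryover.

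Claim tolerance only if the substitutions persist, the rest of the replicon is unchanged, and early accumulation matches wildtype.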